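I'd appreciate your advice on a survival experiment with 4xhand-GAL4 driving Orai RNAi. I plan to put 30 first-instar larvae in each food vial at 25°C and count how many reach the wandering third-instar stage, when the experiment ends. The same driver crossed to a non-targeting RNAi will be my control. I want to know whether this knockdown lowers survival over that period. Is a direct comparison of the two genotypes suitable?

Yes, compare them directly. Orai knockdown with this driver inflates lifespan deficits in adult males because they carry blistered or torn wings, which cause much of their early death. Your experiment ends in larvae, before any animal has wings to carry, so that cause of death cannot affect your counts.

Set up replicate vials from independent crosses at your planned density. Divide the number of wandering larvae by the starting number in each vial, and report the difference between genotypes as the knockdown's effect on larval survival.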